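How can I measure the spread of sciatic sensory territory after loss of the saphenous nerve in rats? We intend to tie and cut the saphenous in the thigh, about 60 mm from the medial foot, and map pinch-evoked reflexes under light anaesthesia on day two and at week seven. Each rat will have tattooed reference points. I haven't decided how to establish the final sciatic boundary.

Most people would worry about pre-existing overlap between the territories, but your day-two map gives a baseline for that. The harder issue is identifying a nerve's field by the supposed absence of another, long after injuring it. Severed axons regrow, and a reflex doesn't tell you which route triggered it. Any skin reclaimed by the saphenous would make sciatic expansion look too large.

The rat L5 spinal nerve can grow around a tight ligature and reach the paw in three to four weeks. That is only grounds for suspicion here, since some tied nerves just form a neuroma. Still, at up to 4 mm/day, yours could arrive from about day 15.

At week seven, map the foot, then inspect all around the knot under a dissecting microscope for translucent strands. Record from the saphenous above the injury while probing the foot, where evoked spikes would reveal reconnection. Cut the stump and all regrowth at the original site, confirm that no such spikes remain, and map again. Use that last map for your sciatic boundary.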